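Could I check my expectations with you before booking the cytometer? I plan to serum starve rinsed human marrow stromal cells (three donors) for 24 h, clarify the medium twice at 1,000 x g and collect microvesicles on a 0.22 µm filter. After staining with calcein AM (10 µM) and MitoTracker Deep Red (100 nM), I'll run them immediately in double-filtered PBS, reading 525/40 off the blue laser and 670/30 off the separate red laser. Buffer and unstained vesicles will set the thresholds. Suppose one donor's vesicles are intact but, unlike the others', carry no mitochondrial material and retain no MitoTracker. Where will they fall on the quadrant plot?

Let's draw calcein along the horizontal axis and MitoTracker up the vertical. Calcein AM was developed for whole cells, where it relies on esterases to release the fluorescent dye, a sealed membrane to hold it and enough volume to give a signal. Do our vesicles qualify? We have stipulated that they are intact, and they bud off with cytosol, which supplies esterases. Hydrolysis needs neither mitochondria nor ATP, so this donor has no particular disadvantage.

Volume is the weaker point. A 0.5 µm vesicle holds roughly 27,000 times less than a 15 µm cell, so small or esterase-poor vesicles may be too dim to see. However, our filter selects the larger ones, 10 µM is generous loading, and running immediately leaves little time for leakage. We might lose the dim tail, but are unlikely to lose the population.

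Could something push these vesicles upwards and make them look double positive? Calcein is essentially unexcited by the red laser and emits very little at 670 nm, so spillover should be negligible with our separate lasers. Far-red autofluorescence is weak in particles this small, and our unstained vesicles already build it into the threshold. Neither should move a population across that line.

So we expect this donor's vesicles in the calcein-positive, MitoTracker-negative quadrant, at the lower right on our axes, with far-red signal similar to that of unstained vesicles. Some dim vesicles and debris will sit at the lower left. The upper right should be nearly empty, whereas the other two donors should show a double-positive population there.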